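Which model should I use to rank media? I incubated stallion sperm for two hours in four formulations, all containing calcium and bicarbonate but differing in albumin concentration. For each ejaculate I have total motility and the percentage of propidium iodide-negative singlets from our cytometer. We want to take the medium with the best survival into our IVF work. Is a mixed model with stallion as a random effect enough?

**Best answer:** Before fitting anything, subtract percent motile from percent dye-negative. Swimming sperm have intact membranes, so the difference should be around zero or positive.

In capacitating media, motile sperm stick head to head, and your singlet gate discards them. Viability can read 20–30 points low, so your model could simply select the medium that causes the least clumping.

If you see that deficit, repeat with fresh incubations:

1. Measure motility separately.
2. Stain one million sperm in 1 mL of Dulbecco's PBS with 1 µL of fixable viability dye for 30 minutes in darkness.
3. Fix in 2% paraformaldehyde. This must precede dispersal, which damages living membranes.
4. Wash in calcium- and magnesium-free PBS containing 2 mg/mL BSA.
5. Treat with 1% Triton X-100 for 10 minutes, wash, and disperse in Accumax for 10 minutes before acquiring.

Fit your model once viability trails motility by no more than a few points. Validation covers few stallions, so also check each formulation microscopically for remaining clumps.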